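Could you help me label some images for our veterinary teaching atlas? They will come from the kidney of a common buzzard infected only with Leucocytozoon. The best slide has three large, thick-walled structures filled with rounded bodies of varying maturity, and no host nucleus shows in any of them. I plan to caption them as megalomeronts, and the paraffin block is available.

Hold the captions, because a vessel wall around apparent meronts can imitate a megalomeront's capsule. This has been seen in a very small number of tawny owls with lSTAL5, and whether buzzards show it is unknown. Stain a neighboring section for smooth muscle actin, inspect each structure for a lining, blood or branches, and search deeper for a central body. Finding that body within one enlarged host cell justifies your caption. If it is absent, and actin-positive cells in or around the wall accompany vascular features, write "intravascular cluster consistent with meronts." Caption anything else descriptively, without a stage.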